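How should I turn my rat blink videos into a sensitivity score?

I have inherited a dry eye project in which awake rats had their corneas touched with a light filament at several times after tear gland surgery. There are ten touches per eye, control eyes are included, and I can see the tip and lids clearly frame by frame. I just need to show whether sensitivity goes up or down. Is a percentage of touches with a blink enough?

Score blinks that start during the press separately from those that start just after the filament comes off. Around a week after gland removal, eyes can respond less than controls to pressure while blinking frequently on release. Lump those together and you may report hypersensitivity in eyes whose pressure response has dropped.

Find the contact and lift-off frames for each touch. A fixed interval from contact won't do, because what it catches depends on how long you held the filament there. Give the touch one mark if closure begins between those frames, even if it knocks the tip away. Give it a different mark if a fresh closure follows lift-off. Half a second is an untested starting window, so settle it on blinded clips.

Your sensitivity score is the percentage of valid touches carrying the first mark. Also plot the percentage carrying only the second, and their sum.

The evidence for the reversal is slim, so see whether your own curves diverge. Check equally long untouched stretches too, since dry eyes blink more anyway. Don't call release blinks pain or artifact, as their cause is unknown.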